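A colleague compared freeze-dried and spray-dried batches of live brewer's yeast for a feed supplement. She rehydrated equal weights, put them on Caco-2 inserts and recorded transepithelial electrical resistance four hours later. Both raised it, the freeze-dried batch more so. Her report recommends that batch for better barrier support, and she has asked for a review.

The ranking is unsupported. Live yeast raise resistance nonspecifically over roughly the first six hours, sometimes more at higher doses, and can do so over weakening junctions. Surface buildup is the suspected, unproven cause. Her preferred batch might simply contain more living cells.

She should match viable counts, include 1 mg/mL apical Lucifer Yellow, and follow basal fluorescence hourly from zero to at least seven hours. Each batch's score should be 100 times its fluorescence increase divided by that of medium controls. Scores reliably under 100 support tightening, whereas scores over 100 reveal leakage.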